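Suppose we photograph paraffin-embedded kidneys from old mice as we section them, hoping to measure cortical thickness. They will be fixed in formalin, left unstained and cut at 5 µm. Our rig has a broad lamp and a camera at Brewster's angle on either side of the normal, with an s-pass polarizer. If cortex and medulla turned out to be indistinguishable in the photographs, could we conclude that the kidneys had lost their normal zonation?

No. You would be inferring that a difference is absent from a measurement that hasn't been shown to detect it. This is especially risky when the instrument selects a signal dominated by something the regions share, such as a common surface finish. Unlike materials can then look alike.

Both of your zones are infiltrated with the same wax and cut by the same blade. In paraffin-embedded brain, your arrangement makes even gray and white matter hard to tell apart, while knife lines stand out, probably because the mirror reflection masks light from the tissue. I would suspect the same in kidney, although it needs its own trial. If so, you could diagnose degeneration in a normal organ.

Take a healthy kidney, cut to a level that crosses both zones, and photograph it with your present settings. Then rephotograph that face with the lamp raised by a few degrees, in several steps, aiming it down at the block and keeping the camera and polarizer where they are. If lighting is the problem, the boundary should emerge, and should agree with a stained section from that level. Back off if tissue under the wax becomes visible, even if that leaves some striping.

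Assign the zones by anatomy, since in brain this adjustment can reverse which tissue looks brighter. Use the chosen position for the old kidneys, or, if none reveals the healthy boundary, judge zonation from stained sections.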